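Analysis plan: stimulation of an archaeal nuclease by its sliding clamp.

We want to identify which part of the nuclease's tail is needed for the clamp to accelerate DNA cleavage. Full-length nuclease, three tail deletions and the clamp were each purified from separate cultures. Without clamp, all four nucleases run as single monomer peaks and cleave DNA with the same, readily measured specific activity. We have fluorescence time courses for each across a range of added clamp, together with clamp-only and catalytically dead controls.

Rates from mixed proteins reflect a deleted region's function as long as the shortened enzyme has survived being made alone. That can fail when a partner shields an aggregation-prone surface during synthesis, in which case the truncations must be co-expressed with it. Here, every deletion is monomeric and as active as full length before any clamp is added. The deletions themselves are therefore folded, working enzymes, and we will analyze the mixtures as they stand.

1. We will convert fluorescence to product concentration and fit the early, linear part of each time course.
2. We will confirm that clamp alone and the dead mutant give only background, then subtract that background.
3. Each initial rate will be divided by nuclease concentration and plotted against clamp concentration.
4. Where clamp is in large excess over nuclease and DNA, we will fit v = v0 + (vsat − v0) × C / (K + C). Here v0 is the unstimulated rate, vsat is the plateau rate, C is the clamp concentration, and K is the concentration giving half-maximal stimulation. Otherwise, we will use a model that accounts for depletion of free clamp.
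5. We will report K, the stimulation factor vsat/v0, and vsat relative to full length, each with a confidence interval. Curves that do not level off will be reported as bounds.
6. For stimulated constructs, we will then vary DNA concentration at saturating clamp to obtain substrate kinetics.

A larger K with an unchanged plateau will indicate that the deleted segment helps recruit the clamp. A lower plateau will indicate that it contributes to stimulation once the clamp is bound. A flat curve will mean that the segment is needed for stimulation over the range tested, and a direct binding assay will show whether the interaction has been lost. A curve matching full length will mark the segment as dispensable in this assay, leaving its role in cells open.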